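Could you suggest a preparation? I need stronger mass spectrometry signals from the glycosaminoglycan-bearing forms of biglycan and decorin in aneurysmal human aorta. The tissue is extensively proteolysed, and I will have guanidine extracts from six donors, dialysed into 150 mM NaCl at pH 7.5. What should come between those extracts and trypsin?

Guanidine would ordinarily raise fears about ion-exchange binding, but your dialysis takes care of that.

The subtler issue is keeping one fraction of partly degraded material, since wanted pieces go missing if they lack the handle used for capture. In this tissue, cleaved versican and aggrecan G1 domains have lost their charged chains and leave DEAE early, making their peptides weaker in the high-salt peak than in the extract. Your targets, however, are defined by carrying chains, and both enrich well from aneurysmal aorta, by roughly fivefold or more.

So use an ordinary DEAE salt gradient. Collect the late peak, around 650–900 mM NaCl, locating its edges by absorbance at 280 nm and a dimethylmethylene blue assay. Deglycosylate and trypsinise all six samples identically, and inject equal peptide amounts.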